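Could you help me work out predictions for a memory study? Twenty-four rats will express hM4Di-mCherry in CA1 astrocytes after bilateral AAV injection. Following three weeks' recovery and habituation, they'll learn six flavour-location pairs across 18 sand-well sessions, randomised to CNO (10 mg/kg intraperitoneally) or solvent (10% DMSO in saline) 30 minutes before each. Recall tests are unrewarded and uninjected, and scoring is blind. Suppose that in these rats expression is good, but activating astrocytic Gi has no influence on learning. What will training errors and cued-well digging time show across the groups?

Let's start with what differs between our groups. Both have surgery, receptor expression, injections and, provided the CNO is made up in the same solvent, DMSO. If astrocytic Gi activation does nothing to learning, any systematic gap has to come from another action of CNO.

The candidate is conversion to clozapine, which can sedate rats and affect cognition through their own receptors. Our 10 mg/kg dose is on the high side, so we should expect some exposure. However, only a small fraction is converted, giving us very roughly the equivalent of a few tenths of a milligram per kilogram of clozapine. Subtle effects are possible there, but marked sedation and learning deficits generally need more. Clozapine also clears within hours in rats, so it should not build up across sessions.

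Now we ask what that would have to do to our measures. Errors count wrong wells, so a slightly slower rat can score just as well. Recall is tested without injection, which removes acute sedation, and digging expressed as a proportion is fairly insensitive to vigour. To separate the groups, the drug would have to disrupt encoding substantially, or make memory depend on the drugged state. Neither seems likely at this exposure.

We should therefore predict overlapping learning curves. With six wells available, errors should fall in both groups from a chance level of about 2.5 towards roughly one to one and a half. Both groups should dig at the cued well for a similar share of the time, above the chance level of about 17% once trained. We can record latency and rewards eaten to detect mild slowing. If a deficit did appear, we would need CNO-treated rats lacking hM4Di before attributing it to astrocytes, but under your assumption we expect no meaningful group difference.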